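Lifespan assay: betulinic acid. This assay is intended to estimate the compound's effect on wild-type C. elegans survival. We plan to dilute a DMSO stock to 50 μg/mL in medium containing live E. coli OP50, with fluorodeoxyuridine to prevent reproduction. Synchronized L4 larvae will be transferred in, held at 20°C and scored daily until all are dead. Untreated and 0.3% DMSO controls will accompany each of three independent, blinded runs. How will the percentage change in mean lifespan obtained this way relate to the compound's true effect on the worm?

The readout is the day each worm stops responding, which reflects both ageing and its bacterial food. If betulinic acid did nothing to the worm, the treated curve should overlie the DMSO curve unless the compound acted through something else in the medium.

Bacterial conversion is one such route. To explain a lifespan shift, OP50 would have to consume much of the compound or make a potent product. Laboratory E. coli is poorly equipped to transform a pentacyclic triterpene, and its outer membrane largely excludes such molecules, so this is unlikely. The same barrier makes substantial growth inhibition, which could extend life by reducing colonization, improbable.

Solubility matters more for the stated dose. At about 110 μM, some compound will probably precipitate or adsorb to bacteria, although worms can still ingest it. This makes exposure uncertain without invalidating the comparison. Fluorodeoxyuridine and solvent are shared with the vehicle control, and nothing here suggests a large interaction with either.

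The percentage change against the matched 0.3% DMSO control should therefore be a fair estimate of the compound's effect, in direction and approximate size. It applies to a nominal 50 μg/mL from L4 onward, at 20°C with live OP50 and fluorodeoxyuridine. Killed bacteria would be a useful follow-up for mechanism, but the estimate does not depend on that test.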